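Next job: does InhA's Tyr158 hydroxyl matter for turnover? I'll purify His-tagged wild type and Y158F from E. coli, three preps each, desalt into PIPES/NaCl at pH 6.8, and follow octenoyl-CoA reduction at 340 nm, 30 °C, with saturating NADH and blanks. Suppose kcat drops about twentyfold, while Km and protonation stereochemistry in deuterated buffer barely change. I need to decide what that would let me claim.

Let's start with the size of the effect. A twentyfold drop in kcat at 30 °C corresponds to about 1.8 kcal/mol, and with Km unchanged, kcat/Km falls similarly. That is about what we'd expect from losing a useful hydrogen bond, while removing an indispensable general acid would usually cost considerably more.

Could we instead have damaged the active site? Phenylalanine keeps the ring and removes only the oxygen, so it is the most conservative change available. A substantial rearrangement would probably disturb Km or the face from which the intermediate is protonated, and we see neither. Km isn't a binding constant, and small shifts in the ring or a water molecule remain possible, but those are part of what losing a hydroxyl means. For misfolding alone to explain the result, about 95% of the mutant would have to be inactive in all three preps. That is unlikely for a well-behaved soluble protein, and an NADH binding titration would check it.

We could also overread the deuterium experiment. Unchanged stereochemistry tells us that the proton arrives on the same face, but it doesn't identify the donor, because water could deliver it from that face in either enzyme. Likewise, kcat need not report the chemical step alone, so the effect on chemistry could exceed twentyfold if another step limits the wild type.

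So we can claim that the Tyr158 hydroxyl contributes to turnover, with its removal in Y158F costing about twentyfold for octenoyl-CoA under these conditions, and that it is required neither for catalysis nor for stereochemical control of protonation. This fits a role in positioning the thioester carbonyl or stabilising the enolate, and argues against an obligatory proton donor. We should present that mechanism as an interpretation, with isotope effects from deuterated NADH as the next step if we want to locate the slowed step.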